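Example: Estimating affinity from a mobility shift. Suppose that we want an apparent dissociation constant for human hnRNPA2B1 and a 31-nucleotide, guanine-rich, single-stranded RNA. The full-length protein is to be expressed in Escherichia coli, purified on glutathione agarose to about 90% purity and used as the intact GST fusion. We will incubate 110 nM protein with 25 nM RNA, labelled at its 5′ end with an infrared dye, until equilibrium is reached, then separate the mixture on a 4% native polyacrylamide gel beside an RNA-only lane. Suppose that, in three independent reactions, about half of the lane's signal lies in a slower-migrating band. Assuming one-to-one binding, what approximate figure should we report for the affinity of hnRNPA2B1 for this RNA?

With half the RNA shifted, the complex is 12.5 nM and the free protein is about 97.5 nM. Free and bound RNA are equal, so the apparent dissociation constant equals that free protein concentration.

If this number later proved wrong, I would look first at the fusion, which an RNA-only lane cannot test. GST dimerises, and a 31-nucleotide RNA could contact both attached proteins, tightening binding through avidity. Merely counting dimers as the binding unit would give about 43 nM. A shift of a few-fold is plausible, which limits precision and means the figure belongs to this construct. Binding by GST itself is a less likely explanation, since the tandem RNA recognition motifs of hnRNPA2B1 favour purine-rich sequences.

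Next I would suspect the active protein concentration. The low-complexity domain can aggregate, and bacterial RNA can co-purify without showing on a protein gel. Correcting for purity alone gives about 87 nM, while half-active protein would give roughly 40 nM. A tenfold error would require about 80% to be inactive, which is possible but not suggested by anything here.

Finally, guanine-rich RNA can form slow-migrating intermolecular quadruplexes, but your RNA-only lane should reveal these if its buffer matches.

I would report an apparent dissociation constant of roughly 100 nM for GST-hnRNPA2B1, described as a single-concentration estimate assuming one-to-one binding and fully active protein. To claim an intrinsic affinity for the untagged protein, you would need a titration after tag cleavage, with GST alone alongside.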